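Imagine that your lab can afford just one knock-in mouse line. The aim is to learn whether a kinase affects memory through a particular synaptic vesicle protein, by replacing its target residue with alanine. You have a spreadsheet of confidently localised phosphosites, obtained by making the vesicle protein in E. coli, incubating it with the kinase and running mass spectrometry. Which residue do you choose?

You cannot choose yet, because you might build a mouse around a bacterial modification. E. coli can phosphorylate serine, threonine and tyrosine even in proteins without kinase domains, though we don't know how commonly. Phosphatase may not erase those marks.

First blot and map untreated and kinase-treated portions of one preparation together, searching all three residues. Shortlist only sites that appear or increase for the same amount of protein. Then confirm that mutating your candidate reduces labelling from gamma-labelled radioactive ATP. Do that before you order any animals.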